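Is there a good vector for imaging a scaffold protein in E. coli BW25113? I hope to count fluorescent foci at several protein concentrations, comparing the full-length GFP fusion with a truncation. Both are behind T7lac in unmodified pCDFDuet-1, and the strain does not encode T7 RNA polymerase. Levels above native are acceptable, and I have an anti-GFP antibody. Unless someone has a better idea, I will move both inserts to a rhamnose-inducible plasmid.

Most people would reclone straight away, expecting silence or a fixed leak. That expectation fails for RutR on a modified pRSFDuet-1 in E. coli U65, where protein exceeds native levels and follows the IPTG dose without any T7 polymerase. Your vector, strain and protein all differ, so it need not carry over, but if it does you already own an adjustable system.

Grow your cells at 0, 3, 10, 100 and 1000 µM IPTG and collect them at OD600 0.6. Blot with anti-GFP next to an empty-vector sample, and normalize to total protein. Because you need several concentrations, you want bands that rise across a useful range.

Blot the truncation as well. In the RutR system, a short N-terminal deletion leaves no detectable protein, and a similar loss would make your truncation seem unable to form foci. Compare images only at doses giving similar abundance, with empty-vector cells at each dose.

Keep pCDFDuet-1 if the series covers your range. If it is blank, flat, too weak or too high throughout, move to the rhamnose plasmid.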